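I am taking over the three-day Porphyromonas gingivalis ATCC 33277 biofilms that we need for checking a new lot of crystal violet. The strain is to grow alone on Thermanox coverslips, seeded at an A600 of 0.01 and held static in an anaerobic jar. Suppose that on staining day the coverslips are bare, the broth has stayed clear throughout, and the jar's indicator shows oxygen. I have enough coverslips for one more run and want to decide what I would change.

I would restore anaerobic conditions first, and then repeat at the same density. P. gingivalis needs those conditions to grow, and oxygen in the jar accounts for both the clear broth and the empty plastic.

Bare coverslips do make me think about the inoculum. When this strain grows by itself on Thermanox, heavy seeding can weaken or prevent the biofilm, so poor staining after a dense inoculum would call for a side-by-side comparison with 0.01. Here I would already be at 0.01, which gives a clearly stainable biofilm in three days in this very system. I would have no reason to go lower, and extra cells would do nothing about air getting in.

The repeat would go like this.

1. I would inspect the jar's seal, lid and clamp, replace anything faulty, and use a fresh gas-generating sachet and indicator. Before committing the last coverslips, I would confirm that the jar becomes anaerobic and stays that way.
2. I would grow a fresh 48-hour culture anaerobically and pre-reduce a batch of brain heart infusion containing hemin and menadione.
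3. After washing the cells once in phosphate-buffered saline, I would dilute them into that broth to a final A600 of 0.01 and seed the coverslips. One coverslip would receive broth alone as a staining blank.
4. I would incubate for 72 hours and exchange roughly three-quarters of the broth each day. Opening the jar lets air in, so after each feed I would promptly renew the atmosphere and check the indicator.
5. At the end I would give one gentle rinse in phosphate-buffered saline, stain with crystal violet and subtract the blank.

The indicator would already have pointed me to the fault, so a comparison of densities would be a poor use of the remaining coverslips. I would fix the jar and leave the inoculum as it is.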